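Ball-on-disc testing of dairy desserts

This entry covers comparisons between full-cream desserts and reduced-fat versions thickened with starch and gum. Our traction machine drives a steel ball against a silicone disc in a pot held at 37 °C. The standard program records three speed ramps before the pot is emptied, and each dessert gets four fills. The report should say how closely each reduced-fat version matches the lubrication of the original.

These curves arise from repeatedly shearing one warm portion, so successive ramps describe increasingly worked dessert.

1. Retain ramp 1, because it is closest to the intact product. Thickened desserts may lose friction faster, so deleting it as running-in can conceal their difference from full-cream ones.
2. At each speed, average the four first ramps, then the second and third ramps separately. Only fresh fills repeat the same state.
3. Compare desserts at matching ramp numbers, because their histories then match. Combine ramps only if they agree within fill-to-fill scatter for every dessert.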